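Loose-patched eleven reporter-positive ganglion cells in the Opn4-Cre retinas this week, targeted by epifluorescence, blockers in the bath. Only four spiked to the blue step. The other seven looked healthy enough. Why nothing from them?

Most likely your epifluorescence search light adapted or bleached their melanopsin. Excitation light is usually far brighter than the test step, and recovery can be slow and incomplete. Opn4-Cre also labels M2 to M6 cells, whose intrinsic responses are much weaker than those of M1 cells and are easily lost once blockers remove synaptic drive.

Next time, target with two-photon excitation if you have it. Otherwise, use the dimmest, briefest exposure that shows a soma, patch under infrared, and allow 15 to 20 minutes of darkness. Then try a 30 to 60 s step near 480 nm at 10^14 to 10^15 photons/cm²/s, watching for late firing. Move well away from the exposed area for each new cell.

Check that each silent cell can give you spikes, either spontaneously or to a dim flash before blockers, because a healthy appearance doesn't exclude poor contact or depolarisation block. A response that returns with darkness points to adaptation, while one that only appears with stronger steps suggests a less sensitive subtype.

If some remain silent, go whole-cell to look for a small, slow inward current, and fill them for morphology. Reporter crosses can also mark cells that expressed Cre only during development, which a Cre-dependent AAV given in adulthood largely avoids.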